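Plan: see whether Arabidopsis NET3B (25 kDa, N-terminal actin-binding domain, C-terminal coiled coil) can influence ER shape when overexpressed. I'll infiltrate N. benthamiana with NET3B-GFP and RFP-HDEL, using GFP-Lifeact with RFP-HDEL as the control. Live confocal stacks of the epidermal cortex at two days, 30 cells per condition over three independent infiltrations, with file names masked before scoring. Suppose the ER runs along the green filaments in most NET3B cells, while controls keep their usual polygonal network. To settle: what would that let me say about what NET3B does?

The question is whether excess NET3B can alter ER shape, so high expression is the intended treatment. It would undermine a claim about normal localisation, but does not weaken this test.

One concern is that cortical ER already follows actin, and that decorating or bundling filaments could exaggerate the alignment. To explain the result, this would have to replace the polygonal network with filament-like ER in most cells. The Lifeact cells undergo the same infiltration, carry the same ER marker and express an abundant GFP-tagged actin binder, yet retain their polygons. Ordinary alignment, infiltration stress and generic actin labelling are therefore unlikely explanations. NET3B might bundle actin differently from Lifeact, but that would be a route by which it influences the ER, leaving the conclusion intact.

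Another concern is GFP bleeding into the red channel and mimicking ER along filaments. This would need to be strong enough to dominate RFP-HDEL, should also affect comparably bright Lifeact cells, and would not erase the underlying polygons. It is unlikely, particularly with sequential acquisition.

The result would support the statement that overexpressed NET3B-GFP is sufficient to reorganise cortical ER along NET3B-decorated filaments, presumably actin, in N. benthamiana epidermis, an effect not produced by GFP-Lifeact. That answers the question as posed and is consistent with NET3B promoting ER–actin association. Direct membrane binding, the roles of the two domains, and a requirement for native NET3B in Arabidopsis remain separate questions.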